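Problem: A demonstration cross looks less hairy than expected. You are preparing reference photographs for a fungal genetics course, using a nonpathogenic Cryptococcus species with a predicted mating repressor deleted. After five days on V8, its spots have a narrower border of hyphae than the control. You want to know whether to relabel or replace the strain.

Keep the strain and look earlier. Derepressed C. neoformans can filament by about 8 hours and nevertheless finish with a narrower border. Dilute both crosses equally, spread them thinly on V8-coated slides, and compare filaments per microcolony in the sparse center. Begin around 8–9 hours, adjusting until the control has hardly any, and repeat near 18 and 44. A head start with more central filaments indicates a lost repressor. Evidence is limited and inconsistent between labs, so verify it in your species with parallel spots and an overexpression strain.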